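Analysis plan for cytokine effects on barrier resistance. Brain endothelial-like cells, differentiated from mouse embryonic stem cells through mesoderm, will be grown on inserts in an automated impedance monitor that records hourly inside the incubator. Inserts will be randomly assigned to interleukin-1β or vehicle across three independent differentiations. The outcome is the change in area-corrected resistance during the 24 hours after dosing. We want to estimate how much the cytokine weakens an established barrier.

Baseline will be taken on the resistance plateau, expected around day 7 and confirmed from each trace within days 5–10. These cells tighten over about a week, so dosing at 48 hours, as in many human iPSC protocols, would confuse barrier damage with delayed maturation. Inserts will be coated with collagen IV/fibronectin, which should give roughly double the resistance of laminin-511, and fed daily with medium containing retinoic acid. Low readings on days 2–3 will not trigger exclusion. Because evidence for this timing is limited to one line, a pilot time course will check ours.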